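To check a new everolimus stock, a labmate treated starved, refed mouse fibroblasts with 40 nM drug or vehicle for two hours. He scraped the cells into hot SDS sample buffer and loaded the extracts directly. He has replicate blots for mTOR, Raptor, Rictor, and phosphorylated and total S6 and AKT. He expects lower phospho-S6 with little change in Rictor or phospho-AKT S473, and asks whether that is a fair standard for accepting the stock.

His standard is reasonable, and he can proceed as planned.

A short everolimus exposure can lower a Rictor band when that band represents protein recovered through its association with mTOR. In that kind of experiment, the complex must survive lysis and washing, and recovery can fall even though AKT phosphorylation is preserved.

These cells went into hot SDS and straight onto the gel. Rictor reaches the lane whether or not it was bound to mTOR, so its band measures total abundance. Two hours of everolimus is not expected to change that appreciably. The familiar acute selectivity for mTORC1 applies to the signaling readouts he has chosen.

He should divide phospho-S6 by total S6 and phospho-AKT by total AKT, normalize the other bands to a total protein stain, and compare each treated sample with its matched vehicle. Exposures should stay within the linear range. A consistent fall in phospho-S6 with preserved phospho-AKT supports accepting the stock, and he needs no additional interaction controls for that decision.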